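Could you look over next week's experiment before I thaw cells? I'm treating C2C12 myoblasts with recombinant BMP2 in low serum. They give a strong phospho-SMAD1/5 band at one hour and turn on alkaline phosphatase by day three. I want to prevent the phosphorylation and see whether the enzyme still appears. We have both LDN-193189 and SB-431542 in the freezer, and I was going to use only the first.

LDN-193189 alone is the right choice. A small dose of SB-431542 becomes useful when SMAD1/5 is being phosphorylated in response to TGF-β, because a TGFBR1-dependent portion escapes LDN-193189. Your ligand is BMP2, which works through BMP type I receptors without needing TGFBR1, so that tube can stay frozen.

1. Pretreat for about 30 minutes with DMSO or a series of LDN-193189 doses up to 1 µM, then add BMP2. Include unstimulated and inhibitor-only wells.
2. Blot at one hour, and take the lowest dose that holds normalized phospho-SMAD1/5 at the resting level. This limits off-target effects during the longer incubation.
3. Use that dose for the three-day assay, replacing ligand and drug together whenever you change the medium.
4. Measure alkaline phosphatase activity per unit of protein, check that the cells remain healthy, and repeat on separate passages.

If healthy cells lose both the band and the enzyme induction, take the straightforward reading that the response depends on BMP type I receptor signaling.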